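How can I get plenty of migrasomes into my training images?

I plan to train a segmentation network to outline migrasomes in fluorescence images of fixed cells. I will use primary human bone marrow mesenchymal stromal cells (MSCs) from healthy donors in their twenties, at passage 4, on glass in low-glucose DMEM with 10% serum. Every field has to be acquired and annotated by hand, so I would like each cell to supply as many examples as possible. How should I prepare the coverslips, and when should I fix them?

Best answer: Use poly-L-lysine (PLL). Most people choose fibronectin, since migrasomes grow on the retraction fibres behind crawling cells. But with cells and medium like yours, PLL gives more migrasomes per cell at 24 hours than fibronectin, laminins, collagen IV or uncoated glass.

1. Coat your coverslips with PLL at 5 µg/cm². The first time, also seed the same cells on fibronectin at 5 µg/cm².
2. Fix about 24 hours after seeding. Don't leave them over the weekend to build up. On fibronectin, the number per cell drops between 24 and 72 hours while detached migrasomes increase. The ideal time on PLL hasn't been pinned down.
3. Stain with fluorescent wheat germ agglutinin, and annotate the swellings along fibres, at branch points and at tips.
4. Co-stain for the migrasome marker TSPAN4, with the fibronectin coverslip as your positive control, so you know you are teaching the network the right objects.
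5. Count lectin-stained migrasomes on at least 50 cells per coating, then repeat the comparison with an independent culture.

Why would PLL give more? The cause isn't known. It might grip cells and fibres more firmly, so that more migrasomes form or stay attached, or it might produce more retraction or longer fibres for them to grow on. We do know that MSCs needn't travel to make them, because a stationary cell can pull back its edge and leave fibres that develop migrasomes. That seems to be the main route on PLL, although this rests on informal observation. None of these possibilities changes the recipe.

If the network must later handle trails behind migrating cells, or images from chemoattraction or uptake assays, use fibronectin for those images. For your present aim, build the training set on PLL fixed at 24 hours, and switch back only if it fails to beat fibronectin in your counts.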